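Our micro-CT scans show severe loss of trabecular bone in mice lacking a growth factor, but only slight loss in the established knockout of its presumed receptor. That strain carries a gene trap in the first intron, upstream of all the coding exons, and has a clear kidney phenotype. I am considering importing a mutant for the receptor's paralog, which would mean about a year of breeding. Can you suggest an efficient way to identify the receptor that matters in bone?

Test the strain you own before importing another. Splicing can bypass a gene trap and yield normal receptor, perhaps enough for bone even when the kidney suffers. Immunoblot bone at the age the defect develops, including wild type and a confirmed negative if available. If protein persists or the answer is unclear, obtain a coding deletion and establish that it makes none. Scan those mice with the trapped strain, growth factor nulls and wild-type controls. The year of paralog breeding is justified only if complete receptor loss still gives less frequent or less severe bone loss.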